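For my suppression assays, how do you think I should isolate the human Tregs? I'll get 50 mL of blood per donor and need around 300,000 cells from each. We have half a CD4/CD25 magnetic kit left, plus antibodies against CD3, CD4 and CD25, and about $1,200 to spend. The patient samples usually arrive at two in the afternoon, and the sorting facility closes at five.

I'd enrich CD4 cells on the afternoon they arrive, hold them overnight and sort the next morning. Buy a CD127 antibody, because CD25 alone also captures activated effectors, which can make patient Tregs look falsely defective.

- On arrival, prepare PBMCs over Ficoll and run your kit's CD4 negative selection step. Hold the cells in complete medium at 4°C, treating healthy controls identically.
- Next morning, stain for CD4, CD25, CD127 and viability. Sort CD25-high, CD127-low Tregs and CD25-negative, CD127-high responders into medium containing serum.
- Expect 50 to 100 million PBMCs and roughly 300,000 to 800,000 sorted Tregs, though lymphopenic patients may fall short.
- Plate 25,000 dye-labeled responders per well with Treg ratios from 1:1 to 1:16. Triplicates need about 150,000 Tregs, which leaves a cushion.

Check sorting fees first, since after the antibody your budget may cover only six to eight sessions. If you have more donors, or morning slots are scarce, use a magnetic kit that includes CD127 depletion and plate the same evening, accepting somewhat lower purity. Your existing kit is the cheapest fallback, with the CD25 fraction passed over two columns.

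Practice on a healthy donor, comparing fresh and held cells, and save a few cells from every isolation for FOXP3 staining so you can distinguish poor suppression from poor purity.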